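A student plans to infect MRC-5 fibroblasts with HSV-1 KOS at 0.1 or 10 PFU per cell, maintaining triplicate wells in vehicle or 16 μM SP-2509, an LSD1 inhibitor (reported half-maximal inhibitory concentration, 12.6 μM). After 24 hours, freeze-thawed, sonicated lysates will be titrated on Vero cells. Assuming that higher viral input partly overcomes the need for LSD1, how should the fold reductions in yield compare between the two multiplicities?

I first ask whether these cells suit a yield assay, which relies on permissive cells making far more virus than remains from the inoculum. MRC-5 fibroblasts support KOS well and can repress incoming genomes through chromatin, so they fit. Leftover inoculum could compress the reduction at 10 PFU per cell, but after washing it should matter only with very strong inhibition.

Next I consider the number of cycles. At 0.1, about a tenth of the cells are initially infected, and 24 hours allows some secondary spread, so inhibition can compound. At 10, essentially every cell is infected at once. This favours the same direction as the assumed rescue, although it means a difference would not by itself prove rescue.

Could the dose hide the difference? That would require almost no inhibition, or complete inhibition, at both inputs. Since 16 μM is only about 1.3 times the reported half-maximal concentration, I expect a responsive range, though I can't derive exact reductions without knowing that assay's conditions and slope.

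I therefore expect a larger fold reduction at 0.1 PFU per cell and a smaller one at 10, calculating each as vehicle titre divided by treated titre at the same multiplicity.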